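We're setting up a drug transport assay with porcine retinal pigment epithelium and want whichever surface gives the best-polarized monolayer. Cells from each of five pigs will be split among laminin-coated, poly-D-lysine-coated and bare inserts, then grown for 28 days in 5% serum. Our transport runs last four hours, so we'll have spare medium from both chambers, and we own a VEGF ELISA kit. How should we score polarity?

Differences between animals would be the usual worry, but every pig supplies every surface, so you can compare within donors.

I'd think harder about that spare medium. The layer you are varying sits between the cells and one of the places you would sample. Whenever a product must cross such a layer to be counted, the reading can reflect its passage as well as its release, especially if little time is allowed.

Here, basally secreted VEGF meets a coating on two surfaces and none on the third. At four hours, polarized porcine cells can give a flat basal:apical ratio on laminin and a reversed one on poly-D-lysine. The coating may trap VEGF, or the basal excess may depend on slow apical clearance; neither idea has been tested. You could end up building your assay on bare inserts after rejecting perfectly good coatings.

Rank the surfaces by where a membrane protein sits, and keep VEGF as supporting evidence only. Fix the membranes in 4% paraformaldehyde for 30 minutes, give them 30 minutes each in 10% and 20% sucrose, and leave them in 30% overnight at 4 °C. Cut 10 µm frozen cross-sections and stain bestrophin-1 (BEST1) and nuclei. Divide basolateral fluorescence per unit signal area by the apical equivalent, so that values above one mean correct polarity. Take the surface with the highest mean across pigs, or, if the gaps lie within donor variation, choose by resistance, morphology and culture success.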